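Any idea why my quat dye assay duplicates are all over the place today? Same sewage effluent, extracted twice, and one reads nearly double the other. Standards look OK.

My best bet is uneven solids, since quats bind strongly to particles. With good standards, I'd check these in order:

1. The aliquots contained different amounts of solids. Stir while subsampling, or centrifuge and extract the solids separately with acidified methanol.
2. Recovery differed through wall losses or incomplete redissolving. Rinse vessels with methanol and dissolve any dried residue in methanol first.
3. Anionic surfactants masked the dye response unevenly. Remove them by anion exchange in methanol.
4. Emulsion droplets inflated one reading. Centrifuge the organic layer and reread.

Try that reread first, then reassay both extracts, with and without a spike. Agreement now implicates the colour step, poor spike recovery suggests masking, and a persistent gap with good recovery means subsampling or extraction. In that case, re-extract in triplicate rather than averaging today's pair.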